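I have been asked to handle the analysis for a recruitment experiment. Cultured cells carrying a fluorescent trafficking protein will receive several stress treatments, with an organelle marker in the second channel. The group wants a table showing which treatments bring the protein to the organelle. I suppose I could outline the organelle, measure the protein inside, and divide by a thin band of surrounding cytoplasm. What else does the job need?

That band worries me. If protein collects just outside the outline, it raises my denominator while adding nothing to my numerator, so its arrival reads as a loss. Plain overlap would give it no credit either. Tagged RalA gathers beside mitochondria in just this way in CCCP-treated human cells, which makes it a possibility worth looking for with our protein.

So I need to see where the signal sits before choosing a number. I will open images from every treatment and draw intensity profiles through both channels. Where the peaks line up, overlap will serve.

Where they are displaced, I need proximity. I will apply median and top-hat filters, threshold both channels, and average the binary masks. Each sliding window, initially 64 × 64 pixels, gets its mean nonzero value times the smaller of the two ratios between channels. The image gets the mean of its nonzero windows.

My table will list each treatment's geometry, the matching metric, and the change from vehicle on that same metric, using random fields from independent experiments.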